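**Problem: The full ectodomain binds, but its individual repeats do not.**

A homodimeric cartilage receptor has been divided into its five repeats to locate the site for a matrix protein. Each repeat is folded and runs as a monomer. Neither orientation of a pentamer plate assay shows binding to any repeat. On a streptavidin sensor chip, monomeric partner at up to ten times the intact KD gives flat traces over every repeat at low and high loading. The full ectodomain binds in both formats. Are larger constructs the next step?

Yes, go ahead with larger constructs. Negative fragments of a homodimer can mislead when the only evidence is a plate assay, because a domain that fails there may still bind with near-intact affinity by surface plasmon resonance. Here, the sensor chip measurements have already supplied that test for every repeat, with folded protein, increased density and a working positive control. Express the adjacent pairs 1–2, 2–3, 3–4 and 4–5, along with forced dimers, and compare their binding with the full ectodomain. Some tandem repeats bind only as a pair.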